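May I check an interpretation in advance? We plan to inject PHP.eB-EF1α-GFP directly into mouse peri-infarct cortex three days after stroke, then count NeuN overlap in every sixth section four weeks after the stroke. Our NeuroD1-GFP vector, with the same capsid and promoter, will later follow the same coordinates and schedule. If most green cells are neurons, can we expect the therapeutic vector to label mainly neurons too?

You are letting a marker-only construct predict an active one, which is risky wherever the cargo changes the pattern of labeling. That happens when these vectors are given intravenously at reperfusion and must enter through injured vessels. About half of the reporter's labeled cells are then endothelial, compared with very few of the therapy's a week later. The reason is unknown.

You, however, are injecting into the brain itself on day 3. With that route and timing, both vectors mainly label neurons, so the disagreement doesn't arise for the broad question you are asking.

Yes, a neuronal majority would support your expectation. Run the pilot as written, report the NeuN-positive fraction for each mouse, and move on to the NeuroD1 experiment.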